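Someone testing a drug on secretion might assume that an antibody present in every dish cancels out. But antibody against von Willebrand factor traps this cargo as endothelial cells release it. Together with actin disruption, it boosts granule-to-granule fusion, probably by delaying membrane recovery. A label used during a process can become a treatment.

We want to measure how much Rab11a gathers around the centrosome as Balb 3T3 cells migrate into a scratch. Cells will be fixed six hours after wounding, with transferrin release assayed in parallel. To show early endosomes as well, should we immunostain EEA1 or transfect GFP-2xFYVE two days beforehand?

Transfection, like the live antibody, leaves a binder at work while the biology unfolds.

- The antibody corresponds to 2xFYVE.
- The trapped cargo corresponds to sequestered PI3P.
- The extra fusion corresponds to a failing supply of the recycling compartment.

Central Rab11a would read low, and migration might be blamed. Unlike the antibody, this probe needs no accompanying drug to cause a large change.

Expressed 2xFYVE is effectively a Vps34 inhibitor here, dissolving the pericentriolar cluster while transferrin release carries on normally. Low brightness is no proof that a cell has escaped. Choose EEA1 staining in untransfected cells, and find centrosomes with γ-tubulin. In confocal stacks, measure Rab11a within a 90-degree sector facing the centrosome and extending half a nuclear diameter, then divide by the cell's total.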